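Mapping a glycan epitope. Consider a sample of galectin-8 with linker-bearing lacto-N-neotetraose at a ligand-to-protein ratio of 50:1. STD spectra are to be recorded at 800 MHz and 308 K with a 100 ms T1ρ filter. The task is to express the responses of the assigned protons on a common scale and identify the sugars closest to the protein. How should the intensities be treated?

Percentage maps mislead when a protein selectively broadens a residue until its STD becomes unmeasurable, as galectin-4 does to this ligand's internal galactose. The protein here is galectin-8. Under these conditions it gives a usable map, with the internal galactose showing some of the strongest STD.

The ordinary calculation therefore applies. For each proton, divide the difference intensity by the off-resonance reference intensity. Divide each result by the largest and multiply by 100. Read higher values as closer contact and weaker values as less contact, and report the percentage map.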